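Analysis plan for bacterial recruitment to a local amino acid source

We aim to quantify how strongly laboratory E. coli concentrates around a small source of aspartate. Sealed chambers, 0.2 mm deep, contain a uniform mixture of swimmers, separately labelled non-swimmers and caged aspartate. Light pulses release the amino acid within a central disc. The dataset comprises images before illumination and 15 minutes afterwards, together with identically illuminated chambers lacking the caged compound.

The non-swimmers should serve as the internal density reference at all distances. That choice would be unsafe if cells had been loaded around a preformed agarose plug, where a stagnant layer is thought to keep non-swimmers from reaching the edge during the assay. A swimming, non-responding reference would then be needed. Our source is created by light within an already populated liquid, so that cause is absent.

We will define zero distance at the edge of the illuminated disc and count both populations inside it and in surrounding 10 µm rings. Counts will be converted to densities and scaled to each population's far-field value. Enrichment will be the scaled swimmer density divided by the scaled non-swimmer density, with no near-source exclusion zone.

The images taken before illumination will verify that this ratio starts near one. Chambers without caged compound will undergo the same calculation to account for responses to light. Each chamber will count as one replicate, and we will report the difference in enrichment between conditions with its confidence interval.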